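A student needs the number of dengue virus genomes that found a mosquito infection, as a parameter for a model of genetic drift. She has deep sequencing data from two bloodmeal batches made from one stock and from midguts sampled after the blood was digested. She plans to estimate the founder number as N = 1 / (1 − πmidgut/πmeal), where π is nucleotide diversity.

Question 1. Which quantity could mislead her, and in what direction?

The meal's diversity could be inflated severalfold by false, rare G>U calls, probably from guanine oxidation in blood. That would shrink the diversity ratio and make N too small, so her model would overstate drift. Sequencing samples together does not equalize earlier damage.

Question 2. What must she examine before estimating N?

She must compare all twelve substitution types across both meals and the midguts, at matched depth and in genome orientation. For X>Y, she divides Y bases at consensus X sites by total depth at those sites. Scattered G>U enriched in either meal but not in midguts is the warning sign. The effect is thinly documented, so similar spectra justify proceeding unchanged.

Question 3. What if one meal shows the excess?

She should use the unaffected meal as her baseline. She should also recompute π in every sample with and without G>U, averaging 1 − Σp² across sites, where p is each allele's frequency. The meals should agree better without it. If midgut diversity is no longer lower, her formula gives no usable founder number.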